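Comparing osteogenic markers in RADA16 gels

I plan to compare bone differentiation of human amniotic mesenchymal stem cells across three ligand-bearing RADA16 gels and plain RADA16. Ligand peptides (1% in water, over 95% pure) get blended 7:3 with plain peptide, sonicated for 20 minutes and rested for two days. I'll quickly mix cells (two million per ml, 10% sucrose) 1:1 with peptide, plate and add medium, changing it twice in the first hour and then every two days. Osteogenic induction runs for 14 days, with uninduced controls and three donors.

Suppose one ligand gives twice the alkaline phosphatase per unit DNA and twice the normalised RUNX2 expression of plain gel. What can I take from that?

RADA16 solutions are acidic, so embedding can kill some cells, and the loss need not be identical across peptides. However, sucrose, quick mixing and two early medium changes keep exposure brief, and both readouts already correct for cell number. To halve alkaline phosphatase per DNA, dead cells would have to supply about half the DNA in plain gel at day 14. That is unlikely after two weeks of degradation and medium changes, and it would not explain RUNX2, which is normalised to RNA from living cells. Density effects would probably need a large survival difference, which your DNA totals would reveal.

The blend also differs from plain gel in fibre assembly and possibly stiffness. That does not cancel, but it is part of the material you are comparing, so it limits only claims about mechanism.

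If the doubling holds across donors, you can reasonably conclude that this ligand-bearing gel promotes early osteogenic differentiation better than plain RADA16, and take it forward. The uninduced controls will show whether it acts alone or enhances induction. Claiming mature bone formation would need mineralisation or late markers, and claiming sequence-specific signalling would need a scrambled ligand.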